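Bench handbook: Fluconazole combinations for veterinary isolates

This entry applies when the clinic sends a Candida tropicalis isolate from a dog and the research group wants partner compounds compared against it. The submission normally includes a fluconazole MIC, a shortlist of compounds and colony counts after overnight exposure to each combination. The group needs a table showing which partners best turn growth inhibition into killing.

Cultures that lose equal numbers of cells on the first day can end up far apart on the third, because survivors recover under some fluconazole combinations. The table must therefore rest on viable counts at 72 h. Evidence for this is limited and comes from C. albicans in rich medium, so let the full curves show whether your isolate behaves similarly.

1. Read the fluconazole MIC at 24 and 72 h. A rise greater than twofold indicates tolerance, meaning slow growth above the MIC. Without it, this comparison may be uninformative.
2. Inoculate replicates near 10⁵ CFU/ml to leave four measurable logs. Include untreated and single-drug cultures to reveal what each agent does alone.
3. Consider fluconazole plus brefeldin A as a standard for lasting killing. Use cyclosporin A or FK506 only as early standards, since outperforming a regrowing culture proves little.
4. Sample at 0, 24, 48 and 72 h. Keep apparently cleared cultures, because undetected survivors may still multiply.
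5. Wash the cells to limit drug carryover, and spread them on drug-free agar. Plate 100 µl undiluted for a limit of 10 CFU/ml, plus enough dilutions to count heavy regrowth.
6. Rank by net kill, log₁₀(CFU at 0 h) − log₁₀(CFU at 72 h). This is the deciding figure, and three logs conventionally counts as fungicidal.
7. Calculate rebound, log₁₀(CFU at 72 h) − log₁₀(lowest CFU), and compare it with replicate variation to distinguish recovery from noise. Give 24 h killing its own column.
8. Record undetectable endpoints as ties. Larger plated volumes or lower partner doses may separate them. Continue sampling if changing counts could reorder the table.
9. Check the leaders across doses in a 72 h matrix. Resuspend the wells, spot 2 µl onto drug-free agar and incubate for 24–48 h. Blank spots support killing but can miss sparse survivors.
10. State that the results establish neither sterility nor benefit to the dog, since plating has a detection limit and drug exposure differs in animals.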